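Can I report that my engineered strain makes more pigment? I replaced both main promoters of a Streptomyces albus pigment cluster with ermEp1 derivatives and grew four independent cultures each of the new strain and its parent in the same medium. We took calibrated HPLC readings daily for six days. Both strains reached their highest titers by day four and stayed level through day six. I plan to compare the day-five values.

Divide the engineered strain's mean day-five titer by the parent's, and report that ratio with its uncertainty. Your planned comparison is appropriate.

A shared harvest becomes misleading when it catches the strains at different stages. Replacing native promoters with ermEp1 derivatives can make production start later and continue for days longer, so sampling at the parent's peak may shortchange the engineered strain. Your readings show that both strains had finished accumulating pigment and neither was losing it. Day five therefore represents the maximum for each, and you need no further cultures or separate harvest times.

Treat each independent culture as one observation, averaging any repeat injections first. Plot all four values per strain and give the means and standard deviations. Welch's t-test is a reasonable test of the difference. For a fold change with a confidence interval, run it on log titers and back-transform, which gives a ratio of geometric means. If that interval lies above one, report a higher final titer in this medium.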